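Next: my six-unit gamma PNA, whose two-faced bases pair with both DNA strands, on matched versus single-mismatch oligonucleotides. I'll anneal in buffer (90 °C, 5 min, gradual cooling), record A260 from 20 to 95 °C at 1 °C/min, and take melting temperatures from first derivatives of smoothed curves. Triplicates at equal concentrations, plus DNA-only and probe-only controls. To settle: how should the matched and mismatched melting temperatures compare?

The matched complex should melt higher. With only six units, one mismatch removes a large share of the binding, especially if it disrupts pairing on both faces.

Could the ramp outrun equilibration and distort the comparison? That would require strand exchange taking minutes near the transition. Complexes this short generally dissociate within seconds or less there, 1 °C/min is a conventional rate, and both samples start fully annealed. A small lag would nudge both apparent values upward and is very unlikely to reverse their order.

I therefore expect a clearly higher melting temperature for the match, with the mismatch melting lower or showing no transition beyond those in the DNA-only and probe-only controls.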